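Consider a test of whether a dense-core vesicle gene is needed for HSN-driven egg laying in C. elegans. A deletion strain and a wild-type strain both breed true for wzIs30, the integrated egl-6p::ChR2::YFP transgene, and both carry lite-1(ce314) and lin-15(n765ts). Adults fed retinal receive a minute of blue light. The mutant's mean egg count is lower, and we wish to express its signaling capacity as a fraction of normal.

Homozygous wzIs30 causes abnormal HSN development in some fraction f of animals. If intact animals average S eggs and damaged ones average kS, with k below 1, the observed mean is

M = S[1 − f(1 − k)].

Writing m for mutant and w for wild type gives

Mm/Mw = (Sm/Sw) × [1 − fm(1 − km)]/[1 − fw(1 − kw)].

We want Sm/Sw. The extra factor cancels only if damage costs both backgrounds equally, yet a mutant may be more susceptible. Neither f nor k has been measured, so we instead bring f toward zero by using heterozygotes, which have normal, responsive HSNs.

For each experiment and background, mate wzIs30-homozygous males to otherwise identical hermaphrodites lacking the transgene. Late L4 daughters with YFP must be heterozygous. Feed them all-trans retinal for 24 hours, keep no-retinal controls, and count eggs from about 20 per group during 60 seconds of light, noting latency and nonresponders.

Finally, test the assumption by inspecting HSN cell bodies, processes and vulval synapses in both genotypes. If these are normal, the ratio of means estimates Sm/Sw. Otherwise, it still mixes development with signaling.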